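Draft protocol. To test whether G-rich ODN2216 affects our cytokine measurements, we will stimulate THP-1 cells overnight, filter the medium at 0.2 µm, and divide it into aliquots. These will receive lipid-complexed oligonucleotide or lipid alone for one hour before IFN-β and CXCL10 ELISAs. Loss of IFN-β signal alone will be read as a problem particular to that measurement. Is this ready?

Comments. One steady protein is being used to call another's loss specific. That can mislead when a treatment halts most protein synthesis but spares the comparison protein, as CXCL10 is spared while interferon is silenced in monocytes transfected with G-rich DNA. However, this requires the DNA to reach translating cells. Here it meets only filtered medium, in which both proteins are already made, so the proposed reading is sound.

1. Divide one pool of medium equally among the conditions.
2. Incubate as planned and run both ELISAs with their usual standards.
3. Compare each signal with lipid alone, and report a selective drop as interference with IFN-β measurement.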